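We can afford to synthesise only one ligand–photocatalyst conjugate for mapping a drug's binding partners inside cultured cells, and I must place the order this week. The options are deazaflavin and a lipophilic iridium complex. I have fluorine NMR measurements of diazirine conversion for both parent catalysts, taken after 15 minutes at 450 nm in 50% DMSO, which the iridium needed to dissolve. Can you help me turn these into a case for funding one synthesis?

Get a buffer measurement before committing the money. Irradiated deazaflavin makes dimethyl sulfone from DMSO, which speeds its destruction, so your present numbers could steer you away from a catalyst that works well in water.

Dilute 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, both DMSO stocks, into 980 µL of phosphate-buffered saline at pH 7.4. The resulting 2% DMSO is tolerated, although the upper limit is unknown. Include a water-soluble iridium analogue as a comparator. After 10 minutes of argon sparging, illuminate sealed samples for 1, 2, 5 and 15 minutes. Add 100 µM 4-(trifluoromethyl)benzoic acid and divide the diazirine integral by this standard's integral to get R. With R₀ from an unlit sample, percentage conversion is 100 × (1 − R/R₀).

Base the funding case on those curves, protein labelling in aerated buffer, toxicity and a 10 mM glutathione challenge. Glutathione may roughly halve deazaflavin's conversion, while cell-permeable iridium can be much more toxic, so check both before ordering.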